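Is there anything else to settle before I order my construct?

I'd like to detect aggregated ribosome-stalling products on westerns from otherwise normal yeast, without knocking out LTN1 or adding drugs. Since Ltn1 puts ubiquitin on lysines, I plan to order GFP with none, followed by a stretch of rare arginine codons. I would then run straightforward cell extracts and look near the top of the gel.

Best answer: Yes, pick a protein that stays abundant after losing its lysines. GFP doesn't, so you will probably get CAT tails with no visible aggregates. Order an HA-tagged Protein A ZZ domain with arginines in place of all lysines, followed by a hammerhead ribozyme and in-frame GFP, without an intervening stop. This gives conspicuous aggregates, though how much comes from the carrier versus the stall is unsettled, so use both. Also order stop-codon controls with and without lysines, and proceed if their bands are similarly strong.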